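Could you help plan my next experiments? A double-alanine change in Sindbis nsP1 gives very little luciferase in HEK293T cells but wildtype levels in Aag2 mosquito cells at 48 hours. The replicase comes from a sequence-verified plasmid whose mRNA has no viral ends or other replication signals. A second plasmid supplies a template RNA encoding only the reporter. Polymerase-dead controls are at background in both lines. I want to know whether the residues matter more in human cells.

A split like this can mislead when the mutant gene sits on the RNA being copied, because wildtype revertants can then multiply and take over the signal. Your replicase, however, is continually made from an mRNA that is not amplified. Only the reporter template is copied, and it does not carry the altered codons. Selection has no way to enrich a revertant, so you can attribute the readings to the mutant protein and proceed without sequencing RNA from the cells.

1. Express mutant activity relative to wildtype within each line, using independent transfections and correcting for delivery.
2. Compare how far wildtype rises above the dead control in each line, since a narrow range can make a general defect look selective.
3. Titrate the replicase plasmid and add an earlier reading, in case the Aag2 signal has saturated.
4. Blot for nsP1 in both lines to see whether the mutant is less stable in human cells.
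5. Test the human cells at a lower temperature, because mosquito cultures grow cooler.

If the difference survives these comparisons, go on to host factors.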